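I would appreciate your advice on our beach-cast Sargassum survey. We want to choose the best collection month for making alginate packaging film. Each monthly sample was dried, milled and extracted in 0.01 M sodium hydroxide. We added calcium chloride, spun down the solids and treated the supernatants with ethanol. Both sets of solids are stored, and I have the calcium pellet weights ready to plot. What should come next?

Hold the plot until you know what the pellets contain. Alkali that dilute can release fucoidan with little alginate, so your heaviest month might simply have the most unwanted material. A severalfold overestimate is plausible, although the evidence is slim and your Sargassum must be checked directly.

1. Wash, dry and reweigh both solids from every month. Alginate sometimes passes through the calcium step and appears in the ethanol precipitate.
2. Digest subsamples and a reference alginate with 72% sulfuric acid at 30 °C, then with 4% at 121 °C, allowing an hour for each stage.
3. Measure mannuronic acid, guluronic acid, fucose and glucose on an anion-exchange column, and ash separate portions. Low fucose would not prove purity, because salts add weight too.
4. Correct the two uronic acid mass fractions for reference recovery, add them and multiply by 0.907. This gives the alginate content.
5. Plot 100 × solid mass × alginate content ÷ dry Sargassum mass, showing the two fractions separately.

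Choose your month from that plot, remembering that it describes alginate recovered by this particular extraction.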